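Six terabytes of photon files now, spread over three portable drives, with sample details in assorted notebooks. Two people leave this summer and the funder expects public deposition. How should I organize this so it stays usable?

Get everything onto backed-up institutional storage, and build one spreadsheet linking each file to its sample before those two people leave. Their knowledge is the part you can't recover later.

1. Copy the drives this week. Ask for about 10 TB plus an independent off-site backup, verify the copies with checksums, and make the raw data read-only. Keep the drives as spares.
2. Give each session an ID and a folder, with raw data and analysis separate. Keep original filenames and record the old paths, since notebooks and scripts refer to them.
3. Make one spreadsheet row per acquisition, filling in what you can from file headers by script. Include operator, cell line, constructs, treatment, replicate, instrument settings, notebook page, and the matching instrument response, standard and donor-only files.
4. Have the leavers annotate their data first, starting with published and soon-to-be-published work. Scan their notebook pages, and move their code, masks and fit settings into lab-owned accounts.
5. A month before they go, have someone else reproduce one figure from each using only the archive. This exposes gaps while they can still be filled.
6. Deposit one dataset per paper. For FLIM, I'd use the BioImage Archive, which is free and handles large studies, but contact them before sending terabytes. Include native photon files, OME-TIFF exports, the spreadsheet and a README naming the software needed. For single-molecule photon streams, Photon-HDF5 is the better open format.

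Zenodo suits code and small datasets, with a standard limit of 50 GB per record. Your institutional repository may be better for nonimaging data if it offers the capacity and a DOI.

Ask the funder now whether they want everything or just the data behind publications, as that could shrink the job considerably. From here on, make the spreadsheet entry part of every session.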